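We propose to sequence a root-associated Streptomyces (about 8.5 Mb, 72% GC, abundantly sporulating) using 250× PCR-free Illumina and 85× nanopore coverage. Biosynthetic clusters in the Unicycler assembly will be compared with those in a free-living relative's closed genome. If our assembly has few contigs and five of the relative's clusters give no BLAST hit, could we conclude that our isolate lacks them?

This argument treats failure to recover something as evidence that it was never there. Procedures that copy many sequences together shortchange some consistently, and extra depth largely repeats the imbalance. Single-cell sequencing of edited cells offers a warning: it can underreport long deletions seen in bulk DNA, possibly because their shortened products yield too few reads.

Your five clusters could be in the position of those deletions. Unicycler depends on a graph made from Illumina reads, and at extreme GC that graph can have gaps, probably from library bias, even without PCR. Plentiful long reads need not fill them, few contigs do not prove completeness, and BLAST cannot search omitted sequence. The relative might merely be better assembled.

Experience is mixed, and hybrids can be nearly complete at 30–68% GC, so please test this directly. Assemble the nanopore reads separately with Canu, polish with Pilon, and compare the assemblies by nucleotide alignment, since frameshifts can hide protein matches. Map raw long reads to the relative's five clusters. Claim absence where both the reads and the long-read assembly support it. Otherwise, write "not detected in the Unicycler assembly".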